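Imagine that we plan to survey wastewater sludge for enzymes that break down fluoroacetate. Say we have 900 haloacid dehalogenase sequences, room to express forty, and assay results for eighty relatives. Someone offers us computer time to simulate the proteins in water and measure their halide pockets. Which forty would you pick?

You probably want the snuggest pockets. But those measurements won't separate the enzymes that defluorinate from those that don't, and neither will branches of the tree. In at least one pair of homologs, the far end of the chain helps make the difference.

So give a classifier all eighty sequences, end to end, with their labels. Hide whole clusters during training. Does it rank the hidden enzymes better than looking up their closest tested relative? If it does, make it your first attempt at picking the forty.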